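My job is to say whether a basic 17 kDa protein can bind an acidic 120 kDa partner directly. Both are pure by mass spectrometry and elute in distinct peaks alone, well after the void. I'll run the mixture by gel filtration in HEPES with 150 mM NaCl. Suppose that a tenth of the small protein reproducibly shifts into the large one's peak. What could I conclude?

A bridging contaminant would be the first objection, but their purity answers it. What gives me pause is reading an association after a treatment that can erode it, much as warm enzyme harvesting probably trims the marker CD11b from macrophages. With oppositely charged proteins, salt and separation can erase binding, sometimes at only 10 mM NaCl.

That may well happen to some of my complex. To mislead me, though, it would have to bear on my claim, and dissociation can only subtract signal. It cannot move the small protein into an earlier peak, and I'm asked only whether binding occurs.

I'll keep 150 mM NaCl and compare the fractions with the single-protein runs on SDS-PAGE as usual. If the shift appears, I'll report that the two bind directly in this buffer.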